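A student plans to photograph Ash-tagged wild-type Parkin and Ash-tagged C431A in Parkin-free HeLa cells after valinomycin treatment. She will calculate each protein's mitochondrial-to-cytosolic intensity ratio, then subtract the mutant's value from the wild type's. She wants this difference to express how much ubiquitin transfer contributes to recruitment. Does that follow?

Wild-type signal comes from initial docking plus amplification, as PINK1 phosphorylates the ubiquitin that Parkin deposits. Subtraction isolates amplification only if the mutant shows docking alone. But oligomeric Ash, like dimeric GST, gives C431A extra accumulation that depends on phospho-ubiquitin binding and needs no catalysis. Her subtraction therefore removes too much and understates the enzyme's contribution. With HA alone or EGFP, the gap remains visible. She should retag both proteins with either one, match expression, and calculate the difference after 3 hours in 10 μM valinomycin, running DMSO controls alongside.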